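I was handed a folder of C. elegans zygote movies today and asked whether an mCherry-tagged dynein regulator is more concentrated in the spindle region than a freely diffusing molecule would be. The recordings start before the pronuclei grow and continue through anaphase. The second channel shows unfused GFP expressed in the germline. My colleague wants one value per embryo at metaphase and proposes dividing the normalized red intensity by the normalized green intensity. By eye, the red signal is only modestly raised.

With a modest signal, I need to think about the denominator first. If the reference gathers in the spindle region, dividing by it removes real enrichment. That happens with injected dextran in these embryos after envelope breakdown, across sizes, and it would send me looking for a labeled polyethylene glycol instead.

Here, though, the reference is free GFP, which does not accumulate that way. It does enter intact nuclei, so it cannot tell me when an excluded protein would begin to arrive. But I have only been asked for the level at metaphase, and GFP is suitable for that. The proposed division is fine, and I need no injections.

I will work through the movies as follows.

1. I will subtract camera background in both channels and choose the metaphase frame by a fixed rule, just before anaphase begins.
2. I will outline the spindle region, mask the bright centrosomes, and take the mean intensity, S, from the same pixels in each color.
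3. I will measure B, the mean intensity of the whole embryo before pronuclear growth, for each color. This keeps the placement of a cytoplasmic box from adding noise. If the early frames are unusable, I will use metaphase cytoplasm for both colors.
4. I will calculate N = S/B for each channel and then E = N_regulator/N_GFP.
5. I will give my colleague both N values and E for every embryo. I expect GFP to sit near one, so the division should change little.

If E is consistently above one, I will write that the regulator is enriched beyond passive entry. I will leave specific binding as an open question, because molecules can collect in this region nonspecifically.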